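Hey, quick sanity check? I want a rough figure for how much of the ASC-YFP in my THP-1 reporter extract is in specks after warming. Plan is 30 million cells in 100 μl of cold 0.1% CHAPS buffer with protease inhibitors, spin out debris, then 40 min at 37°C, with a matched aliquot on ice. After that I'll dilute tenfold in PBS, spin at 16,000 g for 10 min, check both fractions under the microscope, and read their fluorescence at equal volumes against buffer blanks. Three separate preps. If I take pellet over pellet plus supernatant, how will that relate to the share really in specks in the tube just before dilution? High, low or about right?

I first wonder whether handling changes the specks. CHAPS at 0.1% is mild, protease inhibitors shouldn't disturb ASC polymerization, and assembled specks are stable enough to survive brief dilution. Dilution also slows further assembly, while 16,000 g readily pellets micron-sized particles.

PBS does more than dilute, though, because chloride and pH affect YFP brightness. That would matter if the fractions were read in different buffers, but the supernatant is already 90% PBS, so resuspending the pellet in PBS largely cancels it. Packing shouldn't quench YFP much, since its barrel keeps the chromophores apart.

Then I consider the plastic, which could adsorb protein once CHAPS is diluted. Thirty million cells should leave roughly a milligram or more of protein per millilitre, plenty to block the walls. That extract also adds autofluorescence that buffer blanks miss, but probably little beside a bright reporter.

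I expect your fraction to be about right for a rough figure. Resuspend the pellet thoroughly in PBS to the supernatant's volume and mix just before reading, since specks settle. The microscopy will check the separation, and the iced aliquot will show how much pellets without warming.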